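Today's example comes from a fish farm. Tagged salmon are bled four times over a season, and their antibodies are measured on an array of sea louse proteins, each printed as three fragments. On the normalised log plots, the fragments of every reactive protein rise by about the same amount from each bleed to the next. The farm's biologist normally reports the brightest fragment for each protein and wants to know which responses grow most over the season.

Use the brightest fragment, just as the biologist normally does. You would have reason to worry if that fragment began high and stayed level, through a biological plateau or saturation, while the others changed underneath. The maximum would then conceal their movement, even with the same fragment winning at every bleed, and you would average all the log signals instead.

But remember what these plots show. Within each reactive protein, all three fragments rise by about the same amount, and that includes the brightest. Suppose each gains two log units. The maximum gains two, and so does the mean. The two scores sit at different heights, but that offset disappears when you calculate change. The plots have already answered the question that decides the matter.

Here is how you proceed. First, arrange the normalised log signals by fish, protein and bleed, with the same three fragments available on every occasion. Second, take the largest of the three values as the protein's score in that sample.

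Third, subtract each fish's score at the first bleed from its scores at the later ones. You now have changes within an animal. If your logs are in base two, a difference of one means that the signal has doubled.

Fourth, for each protein, average those changes across fish and plot them against sampling date with confidence intervals. Your replicates are the fish. If you fit a model to all four bleeds, account for the repeated measurements, and if you test many proteins, adjust for multiple comparisons.

Finally, rank the proteins by their change from the first bleed to the last, showing the uncertainty so that nobody makes too much of a close finish. State in the methods that each protein was scored by its maximum and that its fragments rose in parallel. Then give the biologist the ranking.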